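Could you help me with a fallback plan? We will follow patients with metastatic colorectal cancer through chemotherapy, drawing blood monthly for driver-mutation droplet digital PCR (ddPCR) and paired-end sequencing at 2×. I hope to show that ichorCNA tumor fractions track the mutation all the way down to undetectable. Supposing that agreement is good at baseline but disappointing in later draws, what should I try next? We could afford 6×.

Your comparison follows two methods into the range where neither is a secure standard. An estimator can stop responding once its background rivals the signal, and a reference that follows one marker can miss material that is really there. Both produce disagreement, but they need different responses.

ichorCNA sometimes flattens out around 5%, even at 6× with low-purity initialization, so extra reads may buy nothing. Elsewhere it sinks to zero while variants remain detectable. Meanwhile, ddPCR-negative plasma can hold substantial tumor signal. Blaming every mismatch on sequencing could hide a patient whose disease persists.

First locate your own floor. Process healthy samples that are absent from your reference panel alongside patient samples known on other grounds to have little tumor DNA. Then correlate the assays within quartiles of positive allele fraction. If ichorCNA levels off as the mutation keeps falling, call those estimates unquantifiable.

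Next, take negative draws well above that level seriously, since ddPCR's limit doesn't bound their tumor content. Look for the same gains and losses in tissue and adjacent months.

If you need numbers beneath the floor, train a random forest on fragment-length features and chromosome-arm aneuploidy to predict ddPCR allele fraction. Validate it by leaving out whole patients, and judge the low range separately.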